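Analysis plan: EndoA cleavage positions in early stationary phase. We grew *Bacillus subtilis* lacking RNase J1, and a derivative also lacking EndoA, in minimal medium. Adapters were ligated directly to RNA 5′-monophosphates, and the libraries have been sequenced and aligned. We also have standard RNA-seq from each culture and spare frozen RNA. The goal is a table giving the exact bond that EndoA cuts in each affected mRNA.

A table copied from peak coordinates would put cuts at least 2 nt too far downstream. EndoA leaves a 5′-hydroxyl, which cannot be ligated. In cells without RNase J1, an unidentified activity removes two nucleotides and exposes a monophosphate. With +1 as the first nucleotide after the cut, we expect almost nothing at +1 and a peak at +3.

1. We will divide each position's count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Peaks must exceed a ratio of 7.5 and 10 reads per million coding-sequence reads.
2. We will retain peaks that disappear without EndoA, after normalizing to local RNA abundance, and look nearby for its recognition motif.
3. We will provisionally place +1 two nucleotides upstream of each cluster's first clear peak, following the transcript's direction. This step matters most for the table's accuracy.
4. We will inspect neighbors before merging them, because trimming can repeat. Guanosine at +6 is associated with only the 2-nt shift, a pyrimidine with shifts of 2 and 4 nt, and adenosine with additional shifts of 5 nt or more.
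5. We will locate the original 5′ ends in the spare RNA by end-enriched sequencing with cDNA circularization, which ignores phosphorylation state. These ends should also require EndoA.
6. We will map upstream 3′ ends in a strain lacking the four known 3′ exonucleases, first removing the 3′ or cyclic phosphates that block ligation.
7. We will accept a cut when that 3′ end abuts the original 5′ end and the monophosphate peak lies 2 nt downstream. The 3′ end should stay fixed however many shifted peaks follow.

Peak heights will not be reported as cleavage efficiencies, since the fraction trimmed is unknown. The +6 patterns will serve only as guides, because they may partly reflect fragment stability.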